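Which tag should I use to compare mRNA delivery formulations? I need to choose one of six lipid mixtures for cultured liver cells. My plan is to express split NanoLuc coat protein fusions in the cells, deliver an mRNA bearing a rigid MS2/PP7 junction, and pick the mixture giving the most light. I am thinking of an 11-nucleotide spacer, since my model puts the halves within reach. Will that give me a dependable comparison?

Light from a rigid MS2/PP7 tag does not decline smoothly with spacer length. In lysate, one scaffold gives a bright signal at 3 nucleotides, none at 11 and some again at 21. The halves may face apart at the middle length, but misfolding remains possible. That pattern is not established in cells, yet it is good reason to avoid 11: a dark tag would make all six mixtures look like failures.

Use M-3-P, a 69-nucleotide rigid tag running MS2, three nucleotides, PP7. Swapping the hairpins kills the signal. Pair the MS2 coat protein with SmBiT and the PP7 coat protein with LgBiT.

Success is not guaranteed. M-3-P does work with split NanoLuc in mammalian cells, but you still need to see enough signal from your transcript in your line. Deliver a dose series with a transfection reagent you trust, including no-RNA and binding-defective controls. Surplus RNA lowers output and could penalize your best formulation.

Build the mRNA with M-3-P, then compare the lipids at a dose well within the rising part of that curve.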